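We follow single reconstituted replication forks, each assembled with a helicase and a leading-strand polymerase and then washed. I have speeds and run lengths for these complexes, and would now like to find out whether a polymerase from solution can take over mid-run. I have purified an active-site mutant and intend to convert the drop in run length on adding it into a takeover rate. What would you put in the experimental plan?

Test the mutant side by side with equally concentrated active polymerase, keeping your washed forks as the reference. The drop you expect may never appear. A mutant can attach to the helicase and prolong its action while leaving the resident polymerase in place, so your conversion could even yield a negative rate.

1. Disable the mutant's exonuclease too, and collect all three conditions, preferably at several concentrations.
2. Measure continuous runs apart from total travel. Determine resolution from idle tethers and exclude smaller lengths from exponential fits. Distrust fold changes if the baseline approaches that limit.
3. Read a shared increase as likely stabilization, and a mutant deficit relative to active enzyme as likely exchange. Shortening below the washed reference supports mid-run displacement, which mere refilling of vacancies cannot explain.
4. See whether mutant extends unwinding by helicase alone. That supports stabilization, though it does not directly show binding.
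5. Assemble with mutant and offer active enzyme. Absent rescue argues against exchange.
6. Follow bulk products with saturating mutant. Normal growth ending near the unchallenged single-fork total length suggests replacement after departure and confirms that the mutant competes.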